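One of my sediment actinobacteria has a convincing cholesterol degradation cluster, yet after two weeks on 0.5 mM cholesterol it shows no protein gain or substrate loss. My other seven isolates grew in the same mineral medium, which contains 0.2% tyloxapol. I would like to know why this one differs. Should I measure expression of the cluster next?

The usual next move is to investigate induction or broken genes, but that assumes tyloxapol delivers cholesterol adequately to this isolate. Your other strains cannot establish that. Carrier needs belong to each strain–steroid pair and do not follow solubility.

First compare cholesterol alone, with 0.5–1.5% methyl-β-cyclodextrin and with tyloxapol, at carrier levels this isolate tolerates. Measure protein against matched cholesterol-free cultures and removal against uninoculated flasks. If growth and removal recur together in any condition, score it positive. If all three fail, repeat them with an extra growth substrate before turning to expression.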